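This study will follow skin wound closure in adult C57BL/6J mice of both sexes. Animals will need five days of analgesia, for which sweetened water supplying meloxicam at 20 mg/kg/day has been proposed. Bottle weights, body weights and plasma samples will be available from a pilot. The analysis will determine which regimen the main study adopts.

We will first replace meloxicam with carprofen as the candidate. Even in healthy mice, the proposed regimen leaves evening concentrations under the estimated therapeutic range, inflames the gut and makes some animals, mostly females, severely ill.

Carprofen gives steadier exposure, but any gain in pain relief remains unproven. We will therefore summarize, by sex, daily weights, wound pain scores, gut histology and plasma levels at the end of each lighting phase after day one. Low evening levels or marked weight loss will trigger revision. We will adopt carprofen only if pain control and gut findings are also acceptable.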